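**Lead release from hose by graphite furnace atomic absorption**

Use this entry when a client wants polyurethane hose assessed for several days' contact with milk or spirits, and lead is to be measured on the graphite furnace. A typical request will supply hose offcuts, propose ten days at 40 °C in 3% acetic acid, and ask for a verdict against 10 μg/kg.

A verdict from acid alone could pass hose that fails in 50% ethanol, where lead release is sometimes over a hundred times greater.

1. Soak separate duplicates in both liquids, because either can be the worse case.
2. Complete all ten days at 40 °C, since one day can miss a failure.
3. Calibrate for each liquid, as the matrix can affect furnace response.
4. Process hose-free blanks of both to reveal contamination. Investigate and repeat if blanks are elevated or duplicates differ.
5. Base the verdict on the higher lead result, so that a pass covers both liquids.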